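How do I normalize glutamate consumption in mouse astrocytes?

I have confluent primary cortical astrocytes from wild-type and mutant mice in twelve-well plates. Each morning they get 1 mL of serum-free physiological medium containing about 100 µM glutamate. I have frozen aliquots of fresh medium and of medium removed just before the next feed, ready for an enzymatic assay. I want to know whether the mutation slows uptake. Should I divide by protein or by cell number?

Best answer: Protein is fine, but the collection time matters far more. Astrocytes carry high-affinity glutamate transporters, and your wells hold only 100 nmol. Patient-derived glioblastoma monolayers, which share this machinery, can empty similar medium in about 3 hours, leaving some 21 hours near zero. If your cells do likewise, a mutant working at half speed would still finish long before morning. Both genotypes would show the same consumption, equal to the supply, and normalizing would merely reflect differences in protein.

That timing is borrowed from another cell type, and even there labs disagree, so test it on your own plates.

1. Feed as usual, then take medium immediately and after 0.5, 1, 2, 3, 6 and 24 hours. Use sister wells so that sampling does not shrink the volume, and include wells without cells.
2. Assay your frozen aliquots too. If the spent ones are at the assay's floor, they give only a minimum rate, which could be eightfold or more below the real one.
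3. For each genotype, fit a line through the early points that fall steadily, and correct for drift in the cell-free wells. Uptake in nmol/hour/mg is the corrected fall in µM/hour, times the volume in mL, divided by protein in mg.
4. Estimate when the glutamate runs out by dividing its initial concentration by that fall. Expect this time to lengthen roughly in step with medium volume per cell.
5. Make sure that the fit includes several readings well clear of your kit's detection limit, then refit without the last one. If you have too few readings or the slope shifts, repeat with earlier collections or a larger volume.

Compare the genotypes using those early rates. It is also worth measuring glutamine, because astrocytes convert some of their imported glutamate and release it in that form.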